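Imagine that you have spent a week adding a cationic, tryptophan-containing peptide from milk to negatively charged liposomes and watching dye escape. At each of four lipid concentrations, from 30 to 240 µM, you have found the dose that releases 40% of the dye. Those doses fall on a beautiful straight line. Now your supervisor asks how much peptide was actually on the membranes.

That line gives only an apparent partition coefficient, possibly several times the fluorescence value, although evidence is limited. So measure binding yourself. Record blank-subtracted tryptophan spectra of matching dye-free samples. Fit two log-normal bands, fixing the free band's position and width from a known peptide solution and letting the bound band vary. Divide the sample's free amplitude by that solution's, then multiply by its concentration. That is free peptide, and the remainder is bound. Repeat across your peptide and lipid concentrations, because the coefficient can rise and fall with both.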